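Dear colleague,

Two molecules that give the same reading will usually be recorded as one, under the name we had in mind.

Consider the enzyme SOD1 tagged with EGFP. Though heavier, it runs almost with a mouse cell's own SOD1 on native gels, because charge and shape count too. The host's activity is then attributed to the tagged protein.

Or consider guanine-rich DNA, where a slow band is commonly called a complex of several strands. A single strand with a particular arrangement of loops travels just as slowly, so strands get overcounted. That brings me to your proposal.

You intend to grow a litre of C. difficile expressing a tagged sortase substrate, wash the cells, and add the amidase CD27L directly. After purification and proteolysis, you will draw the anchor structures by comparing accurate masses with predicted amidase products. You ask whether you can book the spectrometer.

Your masses, like those bands, offer just one coordinate, where differences can cancel. Remove alanine from the front of a tripeptide stem, put one at the back, and it still adds 372.164 Da. You would draw the first while holding the second. A better gel may part two bands, but no mass resolution will part these.

Book it once you have added fragmentation. With intact cells, CD27L can yield stems lacking L-Ala, so this one most likely has D-Glu first and D-Ala last. The evidence is narrow, and the trimming enzyme unidentified. List every stem with and without its first residue, dimers included. Then seek several ions showing Glu loss (129.043 Da) with alanine retained, and C-terminal alanine loss (89.048 Da). Until you have them, mark the Glu-first order provisional.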